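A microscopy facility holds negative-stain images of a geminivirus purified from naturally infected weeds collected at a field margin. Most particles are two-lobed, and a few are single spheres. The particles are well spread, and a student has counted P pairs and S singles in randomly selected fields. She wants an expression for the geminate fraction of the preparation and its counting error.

These particles come from a natural infection, which yields almost entirely true geminates. Unfused pairs of shells become a concern when coat protein is expressed separately alongside full-length replicating DNA. That was not done here, so the ordinary pair count stands.

Each of the N = P + S particles is either geminate or single. Treating them as independent draws makes P binomial, so the estimated fraction is f = P/N, with standard error √[f(1 − f)/N]. Because singles are scarce, she should report f with a Wilson interval, using the counts she already has.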